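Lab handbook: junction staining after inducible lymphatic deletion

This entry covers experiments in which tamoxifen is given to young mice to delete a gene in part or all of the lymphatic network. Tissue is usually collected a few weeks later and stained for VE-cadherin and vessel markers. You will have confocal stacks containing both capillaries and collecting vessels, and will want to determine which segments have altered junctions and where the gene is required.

1. Compare every segment, including those Cre spares, with its counterpart in tamoxifen-treated control littermates. Severe collector disruption can disorganize buttons in untargeted capillaries within two weeks, without further challenge, so those capillaries are an unsafe baseline.

2. Map recombination with a reporter at your induction age, because targeting varies with age and tissue.

3. Identify segments by blind ends, valves and position, since mutant collectors can gain LYVE1.

4. Record per-mouse fractions of linear, thick or reticular, jagged, and discontinuous collector junctions. In capillaries, where discontinuity is normal, measure button length, spacing and orientation.

5. Before claiming a capillary requirement, use a driver that targets collectors and spares capillaries. If the defect persists, your claim needs capillary-restricted or sparse deletion with healthy collectors, because pan-lymphatic deletion mixes both effects.

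6. Check an indirect explanation by confirming that abnormal capillaries are unrecombined, collectors deteriorate first, and tracer drains poorly. The evidence is limited to juvenile ear images, flow is an unproven cause, and mild collector defects may behave differently.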